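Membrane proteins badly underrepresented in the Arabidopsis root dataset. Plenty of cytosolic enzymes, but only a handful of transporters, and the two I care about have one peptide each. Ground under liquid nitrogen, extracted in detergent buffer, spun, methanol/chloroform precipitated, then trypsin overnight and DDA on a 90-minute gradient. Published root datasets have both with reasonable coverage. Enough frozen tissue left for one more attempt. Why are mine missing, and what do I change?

The likeliest loss is at the methanol/chloroform step. Membrane proteins precipitate well but redissolve poorly in digestion buffer, especially from a dried pellet, so trypsin mostly sees the soluble ones. Next is incomplete extraction, if your detergent was mild and the transporters left with the debris. The third cause is abundance, since DDA on total lysate favours cytosolic enzymes. Check whether the published studies used membrane enrichment or fractionation, and whether their growth conditions induced your transporters.

If you kept either pellet, extract it in SDS and run a gel or blot. Transporter in the first pellet points to extraction, while plenty of protein left after digestion points to resolubilisation. Also rerun any leftover digest by PRM, targeting the published peptides. Clear signals would mean that sampling is a large part of the problem.

For the last attempt, I'd make microsomes and skip the precipitation. Rehearse on any fresh roots first, and commit only half of the frozen tissue if you can. Homogenise cold, without detergent, in 50 mM HEPES pH 7.5, 330 mM sucrose, 5 mM EDTA, 5 mM DTT, 0.5% PVPP and protease inhibitors. Clear at 10,000 g for 10 minutes, then spin at 100,000 g for an hour. Wash the pellet in ice-cold 100 mM sodium carbonate to remove trapped soluble proteins, and spin again. Keep every fraction.

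Dissolve the membranes in 5% SDS with 50 mM TEAB, sonicating and warming to 37 to 50 °C. Don't boil them, because transporters aggregate. Reduce, alkylate and digest 20 to 50 µg on an S-Trap with trypsin/Lys-C at about 1:20, including the final 50% acetonitrile elution for hydrophobic peptides. Acquire by DIA, or by DDA on about eight high-pH fractions, with PRM for your two targets.

If you have less than a few hundred milligrams of tissue, or no ultracentrifuge, extract directly into the SDS buffer and rely on the S-Trap, fractionation and PRM.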